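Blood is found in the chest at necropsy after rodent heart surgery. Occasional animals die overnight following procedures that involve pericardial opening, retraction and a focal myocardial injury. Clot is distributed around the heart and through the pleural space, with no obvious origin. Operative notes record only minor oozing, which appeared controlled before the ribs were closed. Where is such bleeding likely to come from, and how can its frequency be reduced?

The likeliest source is an intercostal or internal thoracic vessel, compressed by the retractor and reopening as blood pressure recovers. Next come the myocardial wound and a torn auricle or great vein.

1. Enter along the rib's cranial edge, stay 2 to 3 mm from the sternum, and retract gently. Check closure stitches for bleeding.
2. Limit injury depth, avoid visible coronary vessels, and treat oozing with two minutes of light pressure and gelatin sponge. If you use an energized needle, it can stick and tear on withdrawal. This varies between labs, so check for tugging before piloting a fine blunt tip on the surface.
3. Lift the pericardium before opening it, and move the auricle with a moist swab.
4. Before closing, release the retractor, fill the chest with warm saline, watch for red plumes, then aspirate.

At the next necropsy, open away from the incision and gently inject dye through the abdominal aorta, then the vena cava, to locate the leak.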